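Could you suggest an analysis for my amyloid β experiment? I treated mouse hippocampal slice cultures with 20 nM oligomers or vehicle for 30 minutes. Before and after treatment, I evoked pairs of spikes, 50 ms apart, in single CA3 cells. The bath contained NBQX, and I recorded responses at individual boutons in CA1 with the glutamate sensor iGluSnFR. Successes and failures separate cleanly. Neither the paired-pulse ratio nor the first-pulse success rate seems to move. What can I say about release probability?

Go ahead with the ordinary comparison. A flat ratio needs an imaging check when it comes from AMPA receptor responses, because amyloid might desensitize those receptors and conceal extra release. That explanation is unreplicated, and related findings vary between labs. Your sensor reports glutamate directly, so AMPA receptors contribute nothing to the signal.

For each culture, calculate the change in success rate and in mean second response divided by mean first response. Compare these changes with vehicle, giving confidence intervals. If neither differs, report no detectable change in release at this dose, and test other doses before generalizing.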